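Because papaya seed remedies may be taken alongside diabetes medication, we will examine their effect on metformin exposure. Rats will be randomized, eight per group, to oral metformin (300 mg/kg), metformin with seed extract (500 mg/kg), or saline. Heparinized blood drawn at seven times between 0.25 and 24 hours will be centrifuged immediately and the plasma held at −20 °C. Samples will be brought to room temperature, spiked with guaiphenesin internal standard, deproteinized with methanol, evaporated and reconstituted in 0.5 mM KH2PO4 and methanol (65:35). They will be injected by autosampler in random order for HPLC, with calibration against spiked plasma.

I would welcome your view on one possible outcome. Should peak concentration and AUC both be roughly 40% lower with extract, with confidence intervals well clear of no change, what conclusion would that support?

Let's follow the sample and ask what could remove 40% of the signal from just one group. Freezing, thawing, evaporation and waiting in the autosampler all offer time for degradation, but metformin is a stable, nonvolatile cation that needs much harsher conditions to break down appreciably. Both groups get the same handling, and random injection order spreads any drift between them.

Could we lose it to the materials instead? Heparin is negatively charged, but plasma salts should swamp its weak attraction for metformin. Immediate centrifugation limits further red cell uptake, tube surfaces should take up little at microgram-per-millilitre levels, and methanol leaves this barely protein-bound drug in solution. The mostly aqueous phosphate mixture redissolves it readily, and our plasma calibrators account for shared extraction losses.

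The extract itself is unique to one group, so we should consider a constituent hiding under guaiphenesin. To lower the ratio by 40%, it would have to inflate that peak by about 67% across much of the time course. That is unlikely, and we would see it immediately in the raw internal standard areas.

We could therefore conclude that this extract dose, given with oral metformin, lowers peak concentration and total systemic exposure by roughly 40% in rats. Reduced absorption is the likeliest explanation for both falling together, since delay alone would preserve AUC, although separating it from increased clearance would need intravenous or urinary data. The result supports a real pharmacokinetic interaction, while its effect on glucose control and its size in people remain to be established.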